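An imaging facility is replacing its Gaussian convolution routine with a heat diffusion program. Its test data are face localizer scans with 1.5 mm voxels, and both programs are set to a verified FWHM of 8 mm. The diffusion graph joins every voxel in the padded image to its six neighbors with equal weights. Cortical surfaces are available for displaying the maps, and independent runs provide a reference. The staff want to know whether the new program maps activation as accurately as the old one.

Compare the programs at equal FWHM, as planned. The justification follows from how a smoothed value is formed.

Each voxel holds signal plus noise, and smoothing replaces it with a weighted sum whose weights w total one. For independent noise of unit variance, the output variance is Σw². A plain average of N voxels has variance 1/N, so the kernel effectively averages N = 1/Σw² voxels.

For a well-sampled Gaussian with standard deviation s in voxels, spreading in d dimensions, summing the squared weights gives N ≈ (2√π × s)^d. Here s = FWHM/(2.355 × voxel size). Width thus fixes N only once the available dimensions are fixed. Cutting a graph at cortical surfaces can push d from three toward two, especially with coarse voxels. Such a smoother averages less, and judging it requires an unsmoothed baseline and a Gaussian matched on noise reduction.

The facility's graph keeps every connection, so d is three for both programs. Diffusion on a uniform lattice approaches a Gaussian when the kernel spans several voxels, as this one does. With s near 2.3, both programs average roughly 500 voxels, differing by only a few percent through discretization. Padding keeps the image edges away from the brain. Matching width has therefore already matched the averaging.

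The usual validation is enough:

1. Decide beforehand how large a change in score would matter.
2. Run both programs on identical inputs at 8 mm.
3. Fit the same model, and apply the same threshold and scoring mask.
4. Calculate Dice, correlation and absolute error against the independent reference.
5. Form the differences within each subject, and calculate confidence intervals for their means.

Accept the replacement if those intervals lie within the chosen tolerance. The maps should be nearly identical, so a large discrepancy would call for checking the implementation.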